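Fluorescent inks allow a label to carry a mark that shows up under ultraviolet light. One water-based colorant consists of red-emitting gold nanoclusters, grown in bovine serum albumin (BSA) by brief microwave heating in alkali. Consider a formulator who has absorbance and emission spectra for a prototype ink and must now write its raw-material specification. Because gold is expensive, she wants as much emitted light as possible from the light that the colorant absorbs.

Formulators customarily specify the most refined grade available, but this treats everything removed in refining as harmful. Removing foreign proteins helps considerably, whereas removing albumin's bound fatty acids slightly lowers the clusters' quantum yield.

The specification should therefore require ≥98% purity above all, and should prefer BSA that has not been defatted when nothing will be added. Where efficiency justifies another ingredient, it should call for ≥98% defatted BSA plus six molar equivalents of palmitic acid, about 23 mg per gram of protein. Introduced in ethanol before or directly after synthesis, this raises the defatted material's yield by approximately one quarter. If a mark need only be visible, either pure grade will serve.

Each lot is qualified by treating portions of one fresh batch with 0, 1, 2 and 6 equivalents at constant ethanol content. Equally aged, dilute portions are excited at 280 nm, and the area of the 650 nm band is divided by absorbance at 280 nm to compare yields. The evidence is limited and concerns solutions, so the comparison should be repeated on dried marks.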